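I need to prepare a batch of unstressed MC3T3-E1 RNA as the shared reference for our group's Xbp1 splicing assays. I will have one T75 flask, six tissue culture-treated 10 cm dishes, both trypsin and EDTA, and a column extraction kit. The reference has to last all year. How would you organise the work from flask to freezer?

Your route includes a transfer of living cells, and the product must represent cells to which nothing has happened. Cells respond quickly to physical upheaval, so a sample taken soon afterwards can record the preparation. In chick retina, merely cutting a piece with corners tends to start a wave that suppresses its light responses, probably through minor injury.

For you, the upheaval is settling onto new dishes. Harvest that afternoon and your reference will contain too much spliced Xbp1, making real stress look mild for a year.

Ordinary passaging induces substantial splicing in MC3T3-E1 cells. It peaks roughly six hours after plating and returns to baseline by 24. It accompanies spreading, and EDTA does not avoid it, so use either dissociation reagent.

Seed at about one-eighth of confluence, and leave the dishes for at least a full day, even though the cells attach much sooner. For a reference, I would allow 48 hours. Lyse them directly in the dishes while still subconfluent, pool the RNA, and freeze aliquots labelled with the time since plating.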